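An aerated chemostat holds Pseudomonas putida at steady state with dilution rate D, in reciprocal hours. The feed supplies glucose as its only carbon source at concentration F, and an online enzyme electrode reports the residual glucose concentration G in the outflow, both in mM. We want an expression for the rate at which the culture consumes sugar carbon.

Each incoming glucose molecule is consumed, washes out unchanged, or washes out oxidized to gluconate or 2-ketogluconate. Call those acids' outflow concentrations A and K. Each retains six carbons, so the steady-state balance is 6DF = R + 6D(G + A + K). Carbon consumption, in mmol/L/h, is therefore:

R = 6D[F − (G + A + K)]

The electrode sees only G, so using 6D(F − G) overstates consumption by 6D(A + K), potentially most of the estimate. Measure A and K in filtered outflow. A missing glucose dehydrogenase annotation never justifies setting them to zero.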